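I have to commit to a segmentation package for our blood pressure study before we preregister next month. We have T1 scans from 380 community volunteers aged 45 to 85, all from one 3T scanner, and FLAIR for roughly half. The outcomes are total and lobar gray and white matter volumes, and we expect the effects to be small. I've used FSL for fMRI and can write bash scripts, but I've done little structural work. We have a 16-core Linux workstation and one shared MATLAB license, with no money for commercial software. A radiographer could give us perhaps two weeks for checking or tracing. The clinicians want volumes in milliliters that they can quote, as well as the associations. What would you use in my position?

I'd use FreeSurfer. It's free, scripts well in bash, and gives native-space volumes you can quote in milliliters. It also labels white matter hypointensities separately. That matters because lesions increase with blood pressure and can look like gray matter on T1, potentially masking a small effect.

- Run recon-all on T1 alone for everyone, using one version. At roughly 6 to 10 hours each and 12 parallel jobs with 4 GB of RAM apiece, allow two weeks.
- Sum the cortical and wmparc regions into lobes, and preregister that mapping and whether lesions count as white matter.
- Adjust for age, sex and intracranial volume.
- Run SAMSEG's lesion segmentation on the FLAIR subset for a sensitivity analysis.
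- Have the radiographer check every scan, blind to blood pressure. Eight minutes each takes about 50 hours, leaving time for failures, and is more useful than a few tracings.

CAT12 is the best alternative if you want faster processing or voxelwise maps, and its standalone version needs no MATLAB license. FSL's FAST would be familiar, but it needs lesion filling and handles deep gray matter less well.

Before preregistering, pilot 20 scans, including the oldest participants and those with heavy lesions, and try CAT12 if many need editing. Tell the clinicians to name the software when quoting volumes, since packages can differ by tens of milliliters.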